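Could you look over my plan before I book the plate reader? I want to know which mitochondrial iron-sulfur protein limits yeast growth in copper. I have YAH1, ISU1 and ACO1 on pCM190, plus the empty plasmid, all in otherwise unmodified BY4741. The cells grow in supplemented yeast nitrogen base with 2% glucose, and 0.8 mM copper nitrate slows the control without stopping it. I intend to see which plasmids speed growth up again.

The natural first move is to compare each construct with empty vector, with and without copper, and here that is the right one.

That comparison can miss a target when the host has robust mitochondria, as Hap1-proficient W303 does, perhaps because spare capacity makes extra protein redundant. It can also mislead in antioxidant mutants, where protection may vanish or become harm. But you are using BY4741, which already has a mild defect in respiratory regulation through Hap1, and you have deleted no antioxidant genes. Keep your strain and book the reader.

Leave out doxycycline, dilute exponential cultures to OD600 0.1, and follow growth at 30°C at zero and 0.8 mM copper in at least three independent experiments. Calculate each growth rate as ln(2)/doubling time and subtract the matching empty-vector rate. Also divide that gain by fold overexpression from qRT-PCR, since the constructs may express unequally.

Follow up protective genes as usual by measuring copper-dependent iron-55 loss from their proteins, because a pathway neighbor can help without being damaged itself.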